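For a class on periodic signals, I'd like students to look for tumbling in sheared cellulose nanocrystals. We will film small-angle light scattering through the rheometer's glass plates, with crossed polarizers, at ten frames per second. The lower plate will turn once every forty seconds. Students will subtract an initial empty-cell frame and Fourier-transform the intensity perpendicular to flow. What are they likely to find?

You are searching for a rhythm while looking through something that has a rhythm of its own. Any irregularity in a revolving part returns to the detector on every turn, and subtracting a constant cannot remove a contribution that cycles.

In your case, each patch of the lower plate revisits the beam every forty seconds. If one throws light into the chosen sector, the students will find a peak at 0.025 Hz, probably with harmonics, whether or not anything tumbles. Doubling the speed won't settle it, since a tumbling frequency can also scale with shear rate. I can't tell you whether your own plate will do this.

It is known, though, that the fixture or optical path can generate narrow streaks perpendicular to flow, which pass crossed polarizers and appear and disappear with plate angle. Your initial frame could miss them entirely. Have the students record the empty cell at many angles through a revolution, leaving the optics and camera settings alone. Clean and repeat if streaks flash up. They should mask any persistent artifact sectors in every frame before extracting intensities, and seek tumbling only in the pixels that remain.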